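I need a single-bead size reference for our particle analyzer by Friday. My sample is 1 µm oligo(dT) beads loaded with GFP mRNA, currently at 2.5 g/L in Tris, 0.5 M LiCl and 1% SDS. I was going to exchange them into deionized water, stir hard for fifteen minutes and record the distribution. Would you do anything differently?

Keep them in their present buffer. Despite what salt screening suggests, RNA-loaded beads can agglomerate to roughly 3–6 µm within minutes in vigorously stirred water, while staying around 1.1 µm in high salt with SDS.

Probe-sonicate first, using one minute at about 50 kW/m³ for 0.4 L as a starting point. Use the same buffer for any dilution, and measure immediately and every five minutes while stirring. Other bead products may behave differently, so accept the reference only when the median holds steady and microscopy shows single beads.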